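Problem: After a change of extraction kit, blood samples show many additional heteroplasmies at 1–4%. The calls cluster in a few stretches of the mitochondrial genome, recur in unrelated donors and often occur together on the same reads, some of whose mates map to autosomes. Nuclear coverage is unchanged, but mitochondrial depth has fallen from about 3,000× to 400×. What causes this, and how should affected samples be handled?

These are almost certainly NUMTs, nuclear copies of mtDNA misaligned to chrM. The new kit recovers less mtDNA, so the same nuclear reads form a larger share: twelve reads are 0.4% at 3,000× but 3% at 400×. Clustering, linked alleles and autosomal mates all fit.

Handle affected samples as follows.

1. Align to the whole genome, then remove chrM reads with autosomal mates or mapping quality below about 20 to 30. Check coverage afterwards, since genuine reads can be lost too.
2. Flag recurrent, linked variants and mask them across both batches. NUMTs absent from the reference can survive mapping filters.
3. Set a threshold from each sample's depths. At 30× nuclear coverage, a heterozygous NUMT contributes about 15 reads and a homozygous one about 30, so calls below roughly 5 to 10% in these regions are suspect. Use a common threshold and matched depth when comparing batches.
4. If low heteroplasmies matter, re-extract with the old kit, or enrich the existing DNA by long-range PCR. Deeper sequencing of the same libraries won't help, because the NUMT proportion stays the same.

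To confirm the cause, extract a few bloods with both kits and compare the ratio of mitochondrial to nuclear depth. Record kit as a batch variable, and avoid comparing mtDNA copy number across kits, since filtering cannot repair that bias.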